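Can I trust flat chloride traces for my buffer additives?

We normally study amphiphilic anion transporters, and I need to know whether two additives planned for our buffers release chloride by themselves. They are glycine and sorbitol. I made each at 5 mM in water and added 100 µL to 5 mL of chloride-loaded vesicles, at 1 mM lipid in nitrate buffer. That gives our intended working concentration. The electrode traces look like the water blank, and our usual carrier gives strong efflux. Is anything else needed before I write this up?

Your water stocks are appropriate, and you can read the traces as negative.

An aqueous negative deserves suspicion when the test compound is a self-associating amphiphile. Those can give chloride efflux from DMSO while showing nothing significant from plain water, so you would retest them from 5 mM stocks in neat DMSO. Even there, experience is mixed: 95:5 water/ethanol can work as well as DMSO in a pH-gradient assay, and the difference is unexplained. For your lab's amphiphiles, you can check by comparing the solvents in one assay at the same dose on one vesicle batch.

Glycine and sorbitol, however, are small, very hydrophilic molecules. They have no greasy region to drive assembly, and at 5 mM they are simply dissolved. They already reach the vesicles as free molecules, so a DMSO retest has no delivery problem to solve.

Finish in the ordinary way:

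1. Convert the electrode readings to chloride concentrations using your calibration.

2. Calculate percentage efflux as 100 × (Ct − C0) / (Ctotal − C0). Here C0 is the starting concentration, Ct is the value at a fixed time such as 270 seconds, and Ctotal is the value after detergent lysis.

3. Subtract the efflux in the 100 µL water blank from the same vesicle batch.

4. Compare what remains with the scatter among replicate runs. Your carrier control already shows that the vesicles held chloride and that the electrode could detect its release.

5. State the dose. You added 0.5 µmol of additive to 5 µmol of lipid, which is 10 mol%, or about 0.1 mM. Since that is your working concentration, it answers your question.

Provided the corrected values sit within the scatter, write that neither additive caused detectable chloride efflux at about 0.1 mM when added from a 5 mM stock in water, and carry on with your experiments.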